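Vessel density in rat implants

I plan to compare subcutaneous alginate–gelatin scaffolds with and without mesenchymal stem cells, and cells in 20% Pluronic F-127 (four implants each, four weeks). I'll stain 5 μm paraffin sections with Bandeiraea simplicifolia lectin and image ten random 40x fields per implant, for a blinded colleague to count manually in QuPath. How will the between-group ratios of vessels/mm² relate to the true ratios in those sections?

Consider what a vessel goes through before you count it. At excision it loses pressure and may collapse, then it is fixed and shrinks during paraffin processing. Its endothelial sugars survive, so the lectin can still mark it. Shrinkage raises vessels/mm², but that is already part of the true density in those sections.

Your colleague will then miss some small profiles and split or merge others. With the same criteria throughout, those errors should be roughly proportional: counting 85% of vessels in both groups leaves their ratio unchanged. Residual alginate may reveal the material, since Pluronic will be long gone, but substantial distortion would require a marked change in counting criteria between groups.

Macrophages responding to alginate can also bind this lectin. That could inflate an automated measure of stained area, but someone requiring a lumen or clear endothelial outline can reject most macrophages and giant cells. The remaining errors would mainly matter for small differences.

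Your ratios should therefore track the true ratios in those sections reasonably closely, with scatter from field sampling, even if absolute densities are somewhat off. Use the same vessel criteria and definition of counted area for every group.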